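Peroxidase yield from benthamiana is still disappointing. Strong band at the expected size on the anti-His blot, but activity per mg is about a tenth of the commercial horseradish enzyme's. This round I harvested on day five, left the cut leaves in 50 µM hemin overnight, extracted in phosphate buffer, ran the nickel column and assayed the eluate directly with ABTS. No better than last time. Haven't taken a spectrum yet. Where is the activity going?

Most likely much of your protein has no heme in it. The blot detects apoenzyme just as well as active enzyme, and soaking leaves probably delivers little hemin into cells. Success with soaking varies between labs, so check heme loading with a spectrum before growing more plants. Desalt some eluate, scan from 250 to 700 nm, and compare the Soret absorbance near 403 nm with A280. Pure horseradish peroxidase gives a ratio of about 3. A value well below 1 means missing heme or contaminating protein, so run a Coomassie gel alongside. Nickel eluates from leaves often contain enough host protein to badly understate activity per mg.

If the gel is clean and the Soret is weak, add heme in the tube. Dissolve hemin fresh in a little 0.1 M NaOH and add a twofold molar excess to the desalted protein in 50 mM Tris, pH 8, with 1 to 2 mM CaCl2. Leave it dark overnight at 4 °C, then spin and desalt again. Carry a hemin-only blank through, since free hemin oxidizes ABTS weakly. If the gel is dirty, wash the column with 20 to 30 mM imidazole and add an ion exchange step.

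If the Soret is strong, suspect the direct assay. The eluate can shift the pH and carry over imidazole, while residual ascorbate or phenolics reduce the colored product, often causing a lag. Spiking commercial enzyme with eluate will reveal this in minutes. Compare both enzymes after desalting, at pH 5 with 1 mM ABTS and 0.5 to 1 mM fresh peroxide, and keep azide out.

If reconstitution doesn't help, misfolding is next. Horseradish-type peroxidases need four disulfides and two calcium ions, so confirm that your construct has a signal peptide, and look for aggregates on a nonreducing blot. A cytosolic version needs retargeting to the secretory pathway.

For the next harvest, skip the hemin soak, extract cold in Tris with salt and 2% PVPP, and add 5 to 10 µM hemin to the clarified extract an hour before loading. To raise heme inside the leaf, you could give a few leaves its precursor, 5-aminolevulinic acid, at 0.5 to 1 mM for 24 hours in darkness. The extra heme may not reach a secreted enzyme, so compare activity per mg with untreated leaves before adopting it.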